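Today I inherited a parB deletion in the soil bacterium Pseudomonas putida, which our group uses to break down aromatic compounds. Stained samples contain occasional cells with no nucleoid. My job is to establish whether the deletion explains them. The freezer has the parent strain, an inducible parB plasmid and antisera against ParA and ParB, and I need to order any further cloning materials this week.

The plasmid is worth trying, but what would I conclude if it failed? In the related P. aeruginosa, parB plasmids can overproduce the protein without inducer. Even a single-crossover integrant with apparently normal ParA and ParB can remain defective in segregation and motility. A good blot would therefore give me no grounds for clearing the deletion of blame.

That precedent is narrow, and P. putida may tolerate added copies. I can find out by testing them beside a repaired chromosome, which will be my main test.

I will order primers to clone the wild-type region into a sacB exchange vector. After integration, I will select for excision on sucrose and establish by PCR and sequencing that no backbone, duplication or deletion remains.

Parent, mutant, plasmid strain, integrant and revertant will all be sampled in the same medium and growth phase. I need at least 5,000 cells to argue for full recovery. With no empty cells among N, the 95% upper bound is about 3/N, or 0.06% here. Recovery would implicate the replaced region, without separating ParB loss from effects on its partner or neighbors.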